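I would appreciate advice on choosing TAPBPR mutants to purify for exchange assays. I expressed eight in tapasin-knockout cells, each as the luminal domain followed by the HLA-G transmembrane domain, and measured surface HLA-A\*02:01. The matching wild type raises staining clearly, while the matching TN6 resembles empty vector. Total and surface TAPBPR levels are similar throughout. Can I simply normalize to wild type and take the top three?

Surface HLA rises in these cells when TAPBPR makes up for missing tapasin. With TAPBPR's native anchor and tail, that can happen without binding to folded MHC-I, probably through chaperoning of nascent chains. Your constructs already carry the HLA-G anchor and reach the surface, and TN6 is at baseline, so that concern does not apply.

Go ahead with your ranking. Subtract the vector fluorescence from each value, divide by the similarly corrected wild-type value, and average across replicates. Purify the top three alongside wild type and measure their exchange rates as planned.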